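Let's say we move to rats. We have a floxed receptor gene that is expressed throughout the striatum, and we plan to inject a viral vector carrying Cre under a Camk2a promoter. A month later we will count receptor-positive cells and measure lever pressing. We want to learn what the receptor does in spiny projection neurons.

A promoter's name doesn't tell you which cells lose the gene. In mice, the BAC Camk2a-iCre line hits roughly 80% of striatal cholinergic interneurons on top of projection neurons. Our vector may differ, so we measure its reach with a Cre reporter. We also stain injected and control tissue for the receptor together with choline acetyltransferase, since these rare cells vanish in a total count. If they keep the receptor, we can set aside deletion in them. If they lose it, we target more selectively before crediting spiny neurons with the behavior.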